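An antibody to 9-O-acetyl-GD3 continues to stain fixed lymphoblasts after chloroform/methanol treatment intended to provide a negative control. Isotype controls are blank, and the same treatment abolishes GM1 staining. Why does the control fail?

Most likely, the antibody is also recognizing glycoproteins. Antibodies to 9-O-acetyl-GD3 bind its terminal O-acetylated disialyl group, and similar groups occur on lymphocyte glycoproteins, which stay in fixed cells when lipids are extracted. The loss of GM1 suggests that the solvent worked, but extraction only tests whether an epitope is carried on lipid, so the remaining staining may be quite specific.

Two other causes are worth considering. Extraction could be incomplete, since an abundant antigen may remain detectable after a weaker GM1 signal has vanished. A second extraction with fresh chloroform/methanol/water (4:8:3) should fix that. Less likely, the clone binds something unrelated that fixation or solvent has exposed, which an isotype control cannot exclude. That calls for titrating the antibody down or changing clones.

The quickest way to distinguish these is to treat extracted slides in parallel with further solvent, mild alkali or buffer alone. For the alkali, try 0.1 M NaOH for 20 to 30 minutes at room temperature, then rinse thoroughly in PBS. Staining that survives further solvent but disappears with alkali points to an O-acetylated glycoprotein, whereas staining that survives both is probably cross-reactivity. Include unextracted cells to show that the alkali worked, and use coated slides and a nuclear counterstain so that cell loss is not mistaken for epitope loss.

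To confirm a protein carrier, blot the delipidated pellet from unfixed cells, with and without proteinase K digestion. The acetyl group is labile, so neutral pH gels and transfer buffer and avoiding boiling are sensible precautions, although enough can survive ordinary blotting to be detected. Expect multiple bands. In pre-B lymphoblasts, these may include one near 75 kDa and sialylated nucleolin near 100 kDa, which you can check by immunoprecipitating nucleolin and blotting with your antibody.

For a routine negative control, replace the solvent with alkali or, more specifically, influenza C or bovine coronavirus 9-O-acetylesterase, which acts on both types of carrier. If you need to demonstrate the ganglioside itself, immunostain a thin-layer chromatogram of the lipid extract beside a 9-O-acetyl-GD3 standard. Omit the usual saponification step, which would convert your antigen to GD3.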